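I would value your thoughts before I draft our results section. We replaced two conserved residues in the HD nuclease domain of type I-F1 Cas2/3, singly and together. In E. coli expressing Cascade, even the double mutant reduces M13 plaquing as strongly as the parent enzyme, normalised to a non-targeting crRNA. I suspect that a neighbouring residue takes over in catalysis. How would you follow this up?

Hold off on the substitute residue. Cascade binding can account for all the M13 protection, leaving a dead nuclease looking normal. Repeat your plaques with targeting Cascade but no Cas2/3 to find out.

Then compare that strain, the parent and your mutants by transformation, using a multicopy plasmid bearing the protospacer and PAM. Over three or more independent runs, calculate how many times fewer colonies per microgram it yields than a non-target plasmid. Some reduction will persist without Cas2/3. Claim retained activity only where a mutant clearly beats that background.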